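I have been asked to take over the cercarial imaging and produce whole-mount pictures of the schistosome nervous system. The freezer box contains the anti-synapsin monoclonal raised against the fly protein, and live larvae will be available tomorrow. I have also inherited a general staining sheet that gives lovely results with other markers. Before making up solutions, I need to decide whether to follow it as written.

A fluorescent image forms only where antibody both enters the tissue and finds an intact epitope. The sheet secures entry with Proteinase K, which impairs synapsin staining, probably by cutting up the target. I will therefore use no protease, fixing for 2 hours in 4% formaldehyde and then permeabilizing in 1% SDS in PBS for 20 minutes. Success with other markers is no reassurance, since digestion often erases tubulin signal from nerves while leaving it in flame cells. If my nerves come out faint, I will try amplification and still avoid digestion.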